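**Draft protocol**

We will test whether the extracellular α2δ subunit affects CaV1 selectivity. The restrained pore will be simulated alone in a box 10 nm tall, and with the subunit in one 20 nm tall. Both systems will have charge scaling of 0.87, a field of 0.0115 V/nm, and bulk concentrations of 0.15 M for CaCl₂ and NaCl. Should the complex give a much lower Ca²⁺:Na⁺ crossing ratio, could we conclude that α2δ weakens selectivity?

**Comments**

Unequal water volumes might seem to threaten the ion supply, but bulk concentrations are matched.

The two arms do differ in total driving force, despite sharing an input setting. Because a stronger drive can shift the balance between competing routes, it can masquerade as an effect of the treatment.

Voltage grows with box height, so the bare pore receives 100 mV and the complex 200 mV. The larger value probably undermines calcium's block of sodium, and the subunit would take the blame.

The conclusion would not follow. Even without a subunit, that doubling takes this model from a calcium preference of tens to one down to about parity. Ratios are comparable only at matched effective voltage, so amend the protocol as follows.

1. Calculate each voltage as scaling factor × field × equilibrated box height.
2. Lower the tall box's field to 0.00575 V/nm, bringing both arms to 100 mV.
3. Run tens of microseconds per arm, expecting about four calcium crossings per microsecond from the bare pore.
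4. Claim a subunit effect only if the difference exceeds counting uncertainty.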